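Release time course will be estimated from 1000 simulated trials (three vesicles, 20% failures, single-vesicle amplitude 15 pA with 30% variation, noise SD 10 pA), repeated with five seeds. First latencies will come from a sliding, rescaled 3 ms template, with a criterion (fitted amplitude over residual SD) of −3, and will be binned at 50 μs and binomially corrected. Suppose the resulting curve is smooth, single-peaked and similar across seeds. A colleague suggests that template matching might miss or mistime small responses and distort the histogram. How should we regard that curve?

A smooth, single-peaked curve that repeats across seeds looks like a reliable estimate, but every seed would share any detection bias. Whether the colleague's concern matters depends on response size relative to threshold.

With residual SD near 10 pA, a criterion of −3 requires a fitted amplitude of about 30 pA. Single vesicles give 15 ± 4.5 pA, so nearly all will be missed. At 20% failures, roughly 43% of trials release one vesicle, 30% two and 7% three. Even double releases only reach threshold about half the time at best, so apparent failures will rise to roughly 75–80%.

The detected trials will mainly contain several closely timed releases, whose fitted onsets blend those events. The binomial correction will then use both a selected latency distribution and the wrong failure rate.

The colleague is right, and the curve should not be accepted as the release time course. We will lower the threshold, checking false positives on noise-only traces, and compare detections and latencies with the known simulated release times.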